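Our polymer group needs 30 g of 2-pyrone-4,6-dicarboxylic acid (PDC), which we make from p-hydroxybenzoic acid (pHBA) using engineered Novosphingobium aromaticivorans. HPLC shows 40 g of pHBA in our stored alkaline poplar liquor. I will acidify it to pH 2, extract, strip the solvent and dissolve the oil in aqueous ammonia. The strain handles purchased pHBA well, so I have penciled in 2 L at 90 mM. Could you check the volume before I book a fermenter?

Book about 4 L of working volume and change the workup, because ammonium limits your batch strength. Other acids in that oil also consume base, potentially bringing about four ammonium ions per pHBA, whereas purchased pHBA brings one. Conversion suffers above roughly 100 mM ammonium.

Extract the liquor at pH 5.5, twice, with equal volumes of ethyl acetate. Wash the pHBA out of the solvent with successive portions of plain water until little more emerges. Concentrate the water to 75 mM, neutralize with ammonium hydroxide, and calculate R, the moles of ammonium per mole of pHBA.

Your loading limit is about 100/(R + a) mM, where a is the net ammonium per pHBA from pH control, provisionally 0.6.

Thirty grams is 163 mmol of PDC, requiring about 180 mmol of pHBA at an assumed 90% yield. With R near 1, use 4 L at 45 mM. With R near 4, you would need about 9 L at 20 mM.

Include 50 mM glucose and feed stepwise, keeping residual pHBA below 20 mM. These limits rest on little evidence, so confirm recovery, yield and a in a small batch first.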